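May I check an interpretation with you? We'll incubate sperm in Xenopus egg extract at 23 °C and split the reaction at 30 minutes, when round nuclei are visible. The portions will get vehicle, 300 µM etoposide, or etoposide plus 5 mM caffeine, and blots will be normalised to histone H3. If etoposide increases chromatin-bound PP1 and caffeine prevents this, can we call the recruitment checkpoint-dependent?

I'd first ask whether the drug could also upset an earlier step, whose contribution you would then misassign. Endocytosis inhibitors, for instance, can reduce particle attachment for unknown reasons, exaggerating their apparent block of entry.

Etoposide's version of this requires sperm that are still decondensing. It can trap topoisomerase II on them, stunting nuclei and lowering Cdc7 without the checkpoint's help, which probably lets PP1 strip Mcm4 of phosphate. Labs differ on that effect, so check it if you ever dose at time zero.

Your nuclei, however, will have formed before they meet the drug, and all three portions will share the same assembly history. Yes, that result would support checkpoint-dependent recruitment of PP1. Run it as written, with etoposide going in at the 30-minute split.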